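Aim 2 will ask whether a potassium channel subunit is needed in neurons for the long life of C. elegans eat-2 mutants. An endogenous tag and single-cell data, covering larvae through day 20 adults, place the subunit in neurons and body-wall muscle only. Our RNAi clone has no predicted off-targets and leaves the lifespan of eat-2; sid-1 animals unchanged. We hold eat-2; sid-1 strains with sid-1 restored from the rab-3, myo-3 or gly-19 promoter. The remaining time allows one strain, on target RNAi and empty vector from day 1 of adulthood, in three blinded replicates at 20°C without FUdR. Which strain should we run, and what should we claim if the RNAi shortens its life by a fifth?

The subunit is found in neurons and body-wall muscle, and your question concerns neurons. Restoring sid-1 from myo-3 would test muscle, while gly-19 would test intestine, where you detect no subunit. That leaves rab-3, provided its effect can really be assigned to neurons.

A promoter can drive expression outside its intended tissue, and some intestinal leak from rab-3 is conceivable. Here it would matter little, because your expression data show no target there through day 20. Leak into muscle would matter, but nothing given suggests it. Silencing RNA might also leave neurons, yet muscle lacking SID-1 should be unable to import it efficiently.

The bacteria are both the RNA source and the food, which matters in an animal that eats poorly. A clone that was less nourishing or mildly toxic could change lifespan by itself. However, yours leaves eat-2; sid-1 animals unchanged, which argues against that and against effects needing no SID-1. The lack of predicted off-targets adds reassurance.

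Extra SID-1 could itself alter neurons or baseline lifespan, but both arms carry the same transgene. Starting in adulthood largely removes developmental explanations. Slow feeding and a stable channel protein might weaken knockdown, though that would cloud a negative result more than a positive one.

Omitting FUdR avoids its effects on ageing, but leaves the animals reproducing. Disturbing a neuronal potassium channel could impair egg laying, so internal hatching might masquerade as earlier ageing.

There is also a limit on the wording. Without animals carrying normal eat-2, you cannot tell whether knockdown removes the benefit of dietary restriction or would shorten any worm's life by a similar proportion.

Run the rab-3 strain, recording and censoring deaths from internal hatching in both arms. If life is consistently a fifth shorter, claim that the subunit is needed in adult neurons for the full lifespan of eat-2 mutants, leaving specificity to dietary restriction open. I am confident in the strain choice and reasonably confident that such a result would reflect its action in neurons.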